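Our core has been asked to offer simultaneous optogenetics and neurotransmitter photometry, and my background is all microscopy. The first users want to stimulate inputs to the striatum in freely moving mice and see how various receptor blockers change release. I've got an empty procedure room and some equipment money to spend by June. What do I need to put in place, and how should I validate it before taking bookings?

I'd buy one turnkey fiber photometry system and build the service around a green sensor with a red-shifted opsin, such as dLight or GRAB-DA with ChrimsonR. Doric, TDT and Neurophotometrics are sensible vendors to ask for demos. You need roughly 470 nm excitation, a 405 to 415 nm reference, a 635 nm laser, and filters that allow stimulation and recording through one fiber. Add a pulse generator, synchronized video, a power meter, arenas, and low-autofluorescence patch cords matched to 400 µm implants. Test rotary joints before buying, since they can add motion noise.

Start animal, viral vector and drug approvals now, because they may take longer than purchasing. The room needs controlled lighting, quiet and a laser safety review. Borrow a stereotaxic setup and an experienced surgeon if possible, since targeting will determine much of your success. For local blocker delivery, budget for a syringe pump and combined fiber and cannula implants, because systemic injections won't tell users where a drug acts. Systemic dosing with the nicotinic blocker mecamylamine can also miss a real contribution to dopamine evoked by stimulating cortical inputs, so have users test that by infusing at the recording site.

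On the bench, check timing, power stability and stimulation light leaking into the detector. Then pilot four to six mice with sensor and opsin, plus two or three with sensor alone, allowing four to six weeks for terminal expression. Start with 20 to 50 µW of blue light at the tip, kept low because it also activates ChrimsonR. For stimulation, try 5 ms pulses at 20 Hz for half a second, at 1 to 10 mW.

I'd open bookings once unexpected rewards give clear dopamine transients, evoked responses scale with stimulation, sensor-only mice show negligible laser responses, and peaks stay stable after vehicle and across days. Confirm placement histologically and show that the sensor's own antagonist suppresses the signal, using SCH-23390 for dLight1 or eticlopride for D2-based GRAB-DA. For that same reason, screen every user's drug list against their sensor, since blocking it looks just like reduced release.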